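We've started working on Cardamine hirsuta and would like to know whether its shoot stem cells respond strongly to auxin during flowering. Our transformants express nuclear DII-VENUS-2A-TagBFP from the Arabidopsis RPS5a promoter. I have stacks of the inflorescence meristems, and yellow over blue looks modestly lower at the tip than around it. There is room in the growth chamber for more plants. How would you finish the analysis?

Use that space for the same construct with DII deleted. In Arabidopsis inflorescence meristems, this promoter and fluorophore pair gives a central drop in ratio with no degron present, so a modest dip can appear without extra auxin perception. That knowledge comes from one tissue in one species, and only your own control will show whether Cardamine behaves likewise.

Confirm that the new line expresses in the meristem, then grow and image it together with fresh sensor plants. Measure VENUS/TagBFP nucleus by nucleus in one layer. Express each control meristem relative to its peripheral median, line up centers and primordia, and average. Put this baseline next to your sensor map.

For the test, reduce every plant to its uncorrected center/periphery ratio. Divide the mean for sensor plants by the mean for controls, and resample plants in both groups to get a confidence interval. An interval clearly below one supports stronger auxin signaling in the stem cells. Also verify that applied auxin lowers only the sensor's ratio.

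If you must write before the control is ready, describe the dip and leave its cause open.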